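How much can I trust a match on one measurement?

I've been reading about drugs separating from solution. Material gets called noncrystalline because one band in its Raman spectrum matches the melted drug, yet an unfamiliar crystal form can put a band in just that place.

Plasmid counting has a similar weakness. A large DNA circle, once cut open, can run level with a linear plasmid on a gel, so two are recorded as one. Either way, it takes an unrelated test to reveal the second thing.

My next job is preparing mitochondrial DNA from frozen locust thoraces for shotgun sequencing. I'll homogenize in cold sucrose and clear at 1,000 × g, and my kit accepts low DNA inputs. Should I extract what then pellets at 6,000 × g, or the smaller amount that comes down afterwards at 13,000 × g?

The earlier pellet is tempting, but its settling speed is my lone matching band. Nuclear material could hide there as the circle does on the gel, and I'd pay for reads from a supposedly enriched sample.

Analogy can't tell me which pellet is cleaner. In moth thorax, though, plenty of nuclear DNA outlasts 1,000 × g, the 6,000 × g pellet offers no enrichment, and the later one is far better. For locusts that is only a suspicion.

I'll provisionally take the second route, trying intermediate forces of 2,000, 4,000, 6,000 and 8,000 × g and spinning each supernatant at 13,000 × g, all for 10 minutes at 4 °C. I'll compare both pellets with homogenate by mitochondrial and single-copy nuclear qPCR. If locusts behave like moths, I'll discard the intermediate pellet and sequence the most enriched final pellet that can supply a library.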